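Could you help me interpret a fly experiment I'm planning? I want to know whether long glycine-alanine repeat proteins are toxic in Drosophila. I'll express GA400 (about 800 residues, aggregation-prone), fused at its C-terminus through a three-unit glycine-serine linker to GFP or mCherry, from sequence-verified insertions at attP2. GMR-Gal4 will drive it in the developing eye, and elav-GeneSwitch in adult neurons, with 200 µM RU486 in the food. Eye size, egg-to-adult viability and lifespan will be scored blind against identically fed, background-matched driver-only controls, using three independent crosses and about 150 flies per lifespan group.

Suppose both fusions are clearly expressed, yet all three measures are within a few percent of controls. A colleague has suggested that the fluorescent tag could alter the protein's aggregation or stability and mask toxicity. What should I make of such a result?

The comparison with driver-only flies cancels the effects of Gal4, RU486 and genetic background. It does not cancel the tag, which is attached to every GA molecule tested. The experiment therefore measures the toxicity of the fusion.

To mislead, the tag would have to suppress most of the harmful activity, and that is quite plausible. A soluble, folded domain of about 27 kDa is substantial beside roughly 51 kDa of GA400. PolyGA toxicity is thought to depend on how it aggregates and which proteins it traps, and a bulky domain on every chain can alter packing, exposed surface and turnover. A short linker offers little separation, and neither expression nor visible inclusions would show that the toxic form is present.

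Agreement between GFP and mCherry offers little reassurance, because they are similarly sized barrels in the same position and could share the same masking effect. Normal eyes are also weak evidence, since polyGA can spare the developing eye while harming ageing neurons.

The result would show only that these fusions are not detectably toxic under these conditions. Untagged GA400 could well shorten lifespan. It should be tested from attP2 alongside the fusions and fluorophore-only controls, with abundance and solubility compared using an anti-GA antibody, before GA400 is called harmless.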